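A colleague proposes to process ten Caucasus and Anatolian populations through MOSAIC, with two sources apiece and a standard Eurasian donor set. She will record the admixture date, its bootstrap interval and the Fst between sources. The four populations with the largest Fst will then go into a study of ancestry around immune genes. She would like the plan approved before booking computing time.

The fitting can stay, but the selection rule should change. For real human populations, MOSAIC's expected accuracy is practically uncorrelated with source Fst, so her four need not have the best calls. Rst gives a modest signal by measuring how unevenly the panels relate to the sources.

She should pool segments by likeliest ancestry into two partial genomes and estimate the Fst of each against every panel. For each panel, she should square the difference between its two Fst values and divide by their mean. Averaging over panels gives Rst.

Beside it belongs expected accuracy, [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], averaged over ancestries, where X denotes haploid ancestry probabilities at G positions.

Narrow bootstrap intervals will not substitute for this. Fits with the lowest Rst can yield precise-looking dates far younger than GLOBETROTTER's, so she should date those by a second method. She should also avoid a fixed Rst threshold, as none has been validated.

I would approve the plan once the four are chosen on Rst and expected accuracy jointly.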